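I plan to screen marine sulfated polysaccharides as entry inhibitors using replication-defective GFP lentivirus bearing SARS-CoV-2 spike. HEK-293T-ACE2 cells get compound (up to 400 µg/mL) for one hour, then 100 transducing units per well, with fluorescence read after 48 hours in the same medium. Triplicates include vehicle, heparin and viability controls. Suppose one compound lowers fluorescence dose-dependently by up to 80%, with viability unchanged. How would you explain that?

Fluorescence requires attachment, entry, reverse transcription, integration and GFP expression, and treated wells differ from vehicle wells in having polymer present throughout. Unchanged viability excludes substantial cell loss, but does not by itself locate the affected step.

One possibility is interference after entry, since polyanions can inhibit reverse transcriptase in a tube. To explain an 80% fall, however, the polymer would have to reach the incoming viral core at an effective concentration. Large sulfated polysaccharides cross membranes poorly, and what cells take up remains mostly in endosomes. Strong suppression of GFP expression in healthy cells is unlikely for the same reason.

An optical effect would not cancel against vehicle either, because only treated wells contain the compound. Yet it would need to remove four-fifths of the signal. Purified polysaccharides absorb little blue or green light and have no direct access to cytoplasmic GFP, so this is implausible unless the preparation is strongly coloured.

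The remaining question is specificity. Polyanions can compete with cell-surface heparan sulfate and hinder attachment of many kinds of particle. That is quite plausible here, but it would still be inhibition of entry.

The best explanation is therefore that the compound blocks attachment or entry, reducing transduction by up to about 80%, probably through a heparin-like interaction with spike. Adding it several hours after the particles should largely abolish the effect. A matched VSV-G pseudotype would show how selective it is, which is needed before claiming a spike-specific mechanism.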